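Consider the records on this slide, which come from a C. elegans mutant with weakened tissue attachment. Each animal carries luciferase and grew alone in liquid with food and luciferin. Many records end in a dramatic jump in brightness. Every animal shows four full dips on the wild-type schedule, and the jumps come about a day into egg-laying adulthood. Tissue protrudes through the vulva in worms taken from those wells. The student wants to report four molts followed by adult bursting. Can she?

Recall when a jump in brightness ought to make us hesitate. If it arrives in place of a dip we were expecting, the worm may have entered a molt and been unable to shed the lining of its pharynx. Calling that bursting would lose a molt and accuse the wrong organ. We would have to examine the heads of animals from the assay wells, because the trouble may never appear on agar.

Now look at where these jumps fall. The fourth dip has come and gone, feeding has resumed, and the animal has been an adult for a day. No dip is missing, so there is no failed molt for the jump to represent. Bursting is known to increase the light, and the tissue at the vulva agrees with that reading.

So yes, she can go ahead. She counts the dips, scores the later jumps as bursting, and gives her culture conditions. As with any burst animal, the count covers only the time before rupture. Her result is four completed molts followed by adult bursting.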